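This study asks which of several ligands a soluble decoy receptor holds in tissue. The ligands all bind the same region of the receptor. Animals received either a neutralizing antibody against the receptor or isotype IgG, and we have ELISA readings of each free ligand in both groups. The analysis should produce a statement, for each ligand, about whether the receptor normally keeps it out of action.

Ranking ligands by their increases could mislead us. Ignoring turnover, each increase is roughly the bound pool times the fraction displaced, and that fraction can differ even at overlapping sites. Evidence for such selectivity is limited, so we will test our own combination first.

For each ligand, we will preload blocked, receptor-coated wells at 2 ng/ml for two hours at room temperature. Loading comes first because the reverse order tests only prevention of binding. Holding ligand constant, we will incubate for six hours with no antibody, isotype IgG, or neutralizing antibody titrated around tissue exposure. After washing, we will detect retained ligand with biotinylated antibody and streptavidin-HRP. Using unsaturated, background-subtracted signals, the fraction displaced is 1 − (antibody signal / isotype signal).

Each ELISA must also be unaffected by the antibody and suppressed by excess receptor.

For displaced ligands, a rise will support sequestration without sizing the pool, while no change will suggest a small pool or rapid clearance. An unchanged ligand that resists displacement will be reported as inconclusive and followed up by receptor depletion.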